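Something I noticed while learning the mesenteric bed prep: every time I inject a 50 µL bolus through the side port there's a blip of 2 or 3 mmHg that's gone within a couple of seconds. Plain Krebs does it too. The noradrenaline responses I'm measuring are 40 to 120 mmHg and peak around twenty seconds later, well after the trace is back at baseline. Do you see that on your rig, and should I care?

That's a normal injection artefact on a constant-flow rig, and you needn't worry about it. The bolus briefly adds volume to the line, so pressure rises until it has passed through. Plain Krebs doing the same thing confirms that it's mechanical.

Your noradrenaline responses are far larger and peak well after the blip has gone, so there's nothing to subtract. Just measure from the pre-injection baseline to the peak.

Keep the volume and injection speed consistent, avoid introducing air, and include one vehicle bolus per preparation as your control. The blip also makes a handy marker of exactly when each dose went in.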